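One thick blood vessel in a fluorescent image of skin can emerge from tracing software looking like a fishing net. The program, trained on photographs of chick membranes and eyes, is possibly confused by unfamiliar widths and textures. Total length looks right while branch counts soar. Any interpreting rule can fail like this, because it builds in the habits of the examples it was made from.

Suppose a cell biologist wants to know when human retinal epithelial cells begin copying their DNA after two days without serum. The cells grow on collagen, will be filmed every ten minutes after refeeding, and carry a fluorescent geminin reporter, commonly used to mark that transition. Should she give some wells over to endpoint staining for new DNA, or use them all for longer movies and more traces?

Her reading of the reporter was also trained elsewhere. Continuously dividing cells are her eye photographs: in them, the glow begins roughly when copying does. Starved cells are the unfamiliar skin. The reporter really announces that a protein-destroying machine has switched off, and copying need not follow at once.

In the breast line MCF10A, the first cycle after starvation brings detectable DNA synthesis about an hour after the reporter rises, possibly because of replication stress. That evidence is slender, and for retinal cells it justifies only a suspicion that her times would be early. More traces, however, could never expose such a bias.

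She should spare the wells. After filming both refed and cycling cells, she should supply the DNA label EdU for 10–15 minutes, fix immediately, and group cells by time since reporter onset, with over 50 per half-hour group. The point where median labelling stays above that of reporter-dark cells gives the delay. It should be near zero in cycling cells, and whatever it proves to be in refed cells is the amount to add to their onset times.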